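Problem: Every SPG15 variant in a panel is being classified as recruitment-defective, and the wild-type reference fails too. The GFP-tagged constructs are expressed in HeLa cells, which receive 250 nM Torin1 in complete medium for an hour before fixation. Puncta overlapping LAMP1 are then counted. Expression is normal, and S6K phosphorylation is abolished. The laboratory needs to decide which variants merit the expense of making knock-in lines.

Likely cause: The induction step removes the signal. Within an hour, Torin1 drives normal AP-5/SPG11/SPG15 off lysosomes, to below the fed level. Starvation increases recruitment and releases mTORC1, whereas the drug traps mTORC1 on the membrane, where it may exclude the complex. That explanation remains unproven. The S6K result confirms inhibition but does not reveal location.

Remedy: Withdraw the classifications, because a defect cannot be resolved when wild type is already at the floor. Switching to rapamycin will cause the same trouble.

1. Run wild type for an hour with vehicle, starvation or Torin1, and co-stain mTOR. Expect more SPG15 puncta with dispersed mTOR after starvation, and fewer with punctate mTOR after Torin1.
2. Establish background with 100 nM wortmannin for an hour, amplifying GFP by antibody if necessary.
3. Retest every variant fed and starved. Use a common threshold and include expressing cells that lack puncta.
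4. Compare counts and starved-to-fed ratios with wild type within each replicate.

Commit to knock-ins for variants that reproducibly recruit poorly under starvation.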